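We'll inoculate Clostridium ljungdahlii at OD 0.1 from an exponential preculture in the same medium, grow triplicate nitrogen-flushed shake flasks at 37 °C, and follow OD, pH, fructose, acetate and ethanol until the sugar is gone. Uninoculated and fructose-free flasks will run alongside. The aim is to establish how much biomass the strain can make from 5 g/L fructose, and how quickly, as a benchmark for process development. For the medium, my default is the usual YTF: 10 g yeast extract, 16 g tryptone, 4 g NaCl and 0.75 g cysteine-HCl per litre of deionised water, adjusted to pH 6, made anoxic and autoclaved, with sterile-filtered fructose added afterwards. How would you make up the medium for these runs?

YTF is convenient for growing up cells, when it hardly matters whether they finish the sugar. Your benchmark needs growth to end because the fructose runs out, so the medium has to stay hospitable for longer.

That means asking which nutrient could run out ahead of the sugar. With 26 g/L of yeast extract and tryptone, amino acids and vitamins are unlikely candidates. But you add no trace metals to your deionised water, and a medium rich in peptides can still be poor in iron. Your organism needs a lot of it, since the Wood-Ljungdahl pathway and its electron carriers rely heavily on iron-sulfur proteins.

Reading the recipe gets you only as far as that suspicion. It took experiments, so far limited in scope, to find that unsupplemented YTF really can hold this strain back, and that a little iron can bring appreciably more biomass in something like half the time. The shortage is easy to overlook, because the fructose still disappears eventually and the falling pH offers a ready excuse for slow growth.

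I would keep your recipe and supplement it with 20 µM iron(II), adding 8 mg/L ammonium iron(II) sulfate hexahydrate from an anoxic, sterile-filtered stock once the medium has cooled. Use that base throughout, including the preculture and controls. Background iron depends on your lots, so compare 0, 20 and 40 µM once to confirm that growth rate and final OD have levelled off at your chosen dose.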